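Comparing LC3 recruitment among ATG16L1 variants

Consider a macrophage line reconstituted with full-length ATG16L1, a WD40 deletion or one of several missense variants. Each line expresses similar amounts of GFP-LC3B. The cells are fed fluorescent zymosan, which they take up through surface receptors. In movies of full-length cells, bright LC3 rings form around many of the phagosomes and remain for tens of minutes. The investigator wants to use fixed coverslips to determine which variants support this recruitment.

A hasty experiment that added bafilomycin A1 to trap LC3 would make functional variants look defective. Such pretreatment belongs to cases like internalised IL-10RB, where ligand alone gives almost no overlap, probably because the encounter is brief. Here the rings last for tens of minutes, so ordinary fixation will catch them. Moreover, this is LC3-associated phagocytosis, whose lipidation step requires the V-ATPase that bafilomycin inhibits. It is this established mechanism, rather than the WD40 requirement itself, that predicts inhibition. The usual drug-free assay is therefore correct.

1. Plate all variants at equal density, with full-length and WD40-deleted controls in every run.
2. Add the same number of particles per cell to each well, and spin them briefly onto the cells to synchronise uptake.
3. Incubate at 37°C. Use the movies to choose an endpoint when rings are plentiful, commonly within 30–60 minutes, and confirm that the controls separate at that time.
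4. Wash away free particles and fix every line together in 4% paraformaldehyde for 15 minutes. Stain any external particles before permeabilising so that they can be excluded.
5. Acquire images with identical settings, and score them without knowing the genotype. Define a positive phagosome by a fixed threshold of ring intensity relative to nearby cytoplasm.
6. For each cell, divide LC3-positive phagosomes by all internalised particles. Report the particle count separately, so that poor uptake is not confused with poor recruitment.
7. Average the fractions within each independent experiment and calculate (variant − deletion)/(full-length − deletion).

A score near one indicates recruitment like that of the full-length protein, while a score near zero resembles the deletion. If the controls fail to separate in a run, resolve that failure before ranking any variants.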